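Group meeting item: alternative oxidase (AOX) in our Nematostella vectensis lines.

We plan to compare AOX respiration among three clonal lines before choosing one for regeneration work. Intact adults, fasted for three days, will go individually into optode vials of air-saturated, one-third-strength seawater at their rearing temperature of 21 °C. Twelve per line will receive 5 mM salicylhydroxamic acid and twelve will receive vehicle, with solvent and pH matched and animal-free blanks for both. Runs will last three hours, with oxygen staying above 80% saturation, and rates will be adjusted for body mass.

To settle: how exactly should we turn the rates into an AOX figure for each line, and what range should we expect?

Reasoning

The obvious figure is the vehicle rate minus the inhibitor rate. What could spoil it? Oxygen stays high, so hypoxia is unlikely. Fasting limits digestion costs. Matched solvent, pH and blanks cover the chemistry of the water.

But is a treated anemone just a control without AOX? I doubt it. With the cytochrome pathway open, electrons can shift there when AOX is blocked. Oxygen use may then barely fall. Also, 5 mM salicylhydroxamic acid is a heavy dose of a metal chelator that affects other enzymes, including peroxidases. An intact anemone may respond by contracting, moving or secreting mucus. Those responses could push respiration either way, and no empty vial captures them.

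Would that cancel across lines? Only if they share the same drug uptake and sensitivity, which I can't assume. Is the true signal large enough to dominate? Probably not. These animals are unstressed and well oxygenated, so I expect little AOX flux. The ranking could mostly reflect their reaction to the drug.

What range does that imply? I'd expect a small difference, possibly zero or negative, with treated animals respiring faster. I can't defend a numerical AOX range. You can calculate one minus the ratio of treated to vehicle rates, after blank and mass correction, but that is only the net drug effect. I'm fairly sure it won't rank AOX reliably.

I would therefore measure capacity instead. Block complex IV with cyanide in both groups, then add the inhibitor or vehicle. For each line, subtract the corrected rate with both drugs from the rate with cyanide plus vehicle. Report that per unit mass with a confidence interval. First, run a short pilot to find the lowest doses giving a plateau of inhibition. Call the result AOX capacity, since it doesn't measure resting use.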